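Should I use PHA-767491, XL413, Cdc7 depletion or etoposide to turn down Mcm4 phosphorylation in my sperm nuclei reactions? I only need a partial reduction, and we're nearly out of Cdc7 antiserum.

I'd use PHA-767491. It is well established in egg extract, can be titrated to a partial effect and saves your antiserum.

1. Try 0.25, 0.75, 1.5 and 3 µM, with 50 µM as a fully inhibited control. Keep DMSO equal and at or below 1%.
2. Add it before the sperm, then isolate chromatin at about 40 and 60 minutes with phosphatase inhibitors in the buffer.
3. Blot Mcm4 from a 6 to 7.5% gel and choose the dose that roughly halves the shifted signal. A sample treated with lambda phosphatase marks the unshifted position.
4. Measure replication alongside, since it may not fall in proportion, and recheck the dose with each extract.

PHA-767491 also inhibits Cdk9 and can affect Cdk2. XL413 is more selective, so it is the better choice for confirming that a phenotype comes from Cdc7, though it needs its own titration.

Keep depletion for one decisive experiment, ideally with a mock depletion and recombinant kinase rescue, because partial depletions are hard to reproduce. I'd skip etoposide, which acts indirectly, partly through the checkpoint, and adds DNA damage to your experiment. Added with the sperm, it can also stunt nuclei and lower chromatin-bound Cdc7, while addition at 30 minutes may leave the Mcm4 shift intact. Its effects vary between labs, so compare both timings if you ever use it.

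If you need to lower phosphorylation partway through a reaction, you can add PHA-767491 then, because PP1 quickly removes the existing phosphates.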